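Does a missing signal mean that something was never there? When plasma undergoes lengthy extraction to trace a radiolabelled drug, a fragile metabolite can vanish from the profile. It probably breaks down into another expected metabolite that keeps the label, so the radioactivity adds up and nothing looks amiss.

Likewise, mouse blood left on ice for a couple of hours can lose most of its plasma arginine, probably because the enzyme arginase keeps turning it into ornithine. The low reading is easily credited to the mouse. In both cases, a change during handling passes for biology.

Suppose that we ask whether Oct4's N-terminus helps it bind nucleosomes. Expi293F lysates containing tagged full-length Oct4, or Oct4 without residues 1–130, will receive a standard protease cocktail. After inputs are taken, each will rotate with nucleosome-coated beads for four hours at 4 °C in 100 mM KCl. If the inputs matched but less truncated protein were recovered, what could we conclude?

The measurement comes hours after the reference sample, and a reactive mixture can consume one of its ingredients in that interval. The lysate corresponds to the chilled blood, and the truncation to the fragile metabolite. Matching inputs, like the recovered radioactivity, offer reassurance without showing that the molecule survived. We could wrongly assign a binding function to the deleted region, so no conclusion about affinity yet follows.

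Limited evidence indicates that this truncation is selectively destroyed in cold lysate. The proteasome is probably responsible, and standard cocktails inhibit it poorly. Blood can be spun at once, but binding takes time, so the protein needs protection. Add 20 µg/mL fresh MG-132 with the cocktail to every lysate, and maintain it in the binding buffer. Blot the entire reaction, beads included, at the start and finish. Interpret weaker recovery only when the final-to-starting ratio is near one for both constructs.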